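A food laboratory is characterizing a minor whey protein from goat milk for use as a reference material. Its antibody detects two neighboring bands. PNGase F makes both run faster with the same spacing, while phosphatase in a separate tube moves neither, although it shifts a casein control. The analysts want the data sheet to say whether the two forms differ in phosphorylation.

A band's position reflects the polypeptide and everything attached to it, and those contributions need not add independently. For phosphatase to close a gap, it must be active, it must reach the phosphate, and removal must visibly change migration. Casein establishes only the first condition. Glycans or folding could defeat the second, and glycans could defeat the third. PNGase F alone, meanwhile, leaves phosphate on the polypeptide. Both single digests can therefore preserve a gap that phosphate causes.

It follows that phosphatase must be tested after the glycans are gone. Denature one sample with protease inhibitors present and phosphatase inhibitors absent, then add nonionic detergent to counter the SDS. Incubate half with PNGase F and half with buffer. Halve each again, supply phosphatase cofactors throughout, and give phosphatase to one tube of each pair. Incubate and blot all four together.

If the deglycosylated doublet becomes one band of about the summed intensity only with active phosphatase, phosphorylation is the probable cause. Persistence favors other causes without excluding resistant phosphate. Evidence for this effect is thin and its mechanism is unsettled, so confirm the assignment by mass spectrometry.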